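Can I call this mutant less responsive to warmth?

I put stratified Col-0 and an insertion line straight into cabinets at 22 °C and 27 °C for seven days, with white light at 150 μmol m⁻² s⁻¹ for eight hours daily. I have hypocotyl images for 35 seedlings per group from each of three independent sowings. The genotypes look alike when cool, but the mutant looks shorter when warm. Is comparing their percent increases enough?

Best answer: Yes. Bright white light can hide the wild-type response when seedlings are warmed from germination in long days or continuous light. Those conditions call for dimming or a cool start. Your plants get sixteen hours of darkness, and in such short days Col-0 can roughly triple its length even at your intensity.

For each sowing, calculate 100 × (warm mean − cool mean)/cool mean, then divide the mutant's value by Col-0's. Show the actual lengths too. If the reduction holds across sowings, report a weaker warm response in short days.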